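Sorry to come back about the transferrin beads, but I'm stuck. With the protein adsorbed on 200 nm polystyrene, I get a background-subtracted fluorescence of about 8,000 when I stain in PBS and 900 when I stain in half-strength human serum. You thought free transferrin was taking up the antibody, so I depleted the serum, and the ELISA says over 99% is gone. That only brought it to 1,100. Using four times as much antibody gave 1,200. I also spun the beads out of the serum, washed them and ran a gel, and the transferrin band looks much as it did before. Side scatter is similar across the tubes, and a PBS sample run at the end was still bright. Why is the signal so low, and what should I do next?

Most likely, loosely bound serum proteins (the soft corona) are covering the transferrin, so it's still on the beads but hidden from the antibody. A drop this large is to be expected for adsorbed transferrin in 50% serum, even after depletion. Depletion and extra antibody argue against competition, while steady scatter and the bright final sample make aggregation and drift unlikely. Less likely are serum interfering with staining itself, or replacement of your transferrin, which a gel can miss if serum transferrin or a similarly sized protein takes its place.

Next, incubate beads in depleted serum, wash, and stain in PBS. Run PBS-only and stained-in-serum samples alongside, with matched washes and final bead concentrations, since a cytometer event can sum many beads. If the signal returns, the cause is loosely bound protein or interference in solution. If it stays low, suspect a tightly bound layer or replacement. Also add depleted serum to washed, prestained beads and read immediately, since an instant drop suggests an optical effect. If both controls are as bright as the PBS sample, serum is reversibly hindering binding, though that doesn't prove how. Report both values, because PBS alone overstates accessibility.

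To settle replacement, coat beads with fluorescent transferrin and measure how much stays in the pellet after serum exposure. A polyclonal antibody will help show whether only one epitope is hidden.

If it is masking, try saturating the coating to leave fewer gaps, though even a full layer can be screened. Then fall back on coupling transferrin covalently through a PEG spacer with a shorter PEG backfill, which also prevents replacement. Check transferrin receptor binding in depleted serum before redesigning, because your low signal may reflect a real loss of targeting, but antibody access alone can't establish that.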